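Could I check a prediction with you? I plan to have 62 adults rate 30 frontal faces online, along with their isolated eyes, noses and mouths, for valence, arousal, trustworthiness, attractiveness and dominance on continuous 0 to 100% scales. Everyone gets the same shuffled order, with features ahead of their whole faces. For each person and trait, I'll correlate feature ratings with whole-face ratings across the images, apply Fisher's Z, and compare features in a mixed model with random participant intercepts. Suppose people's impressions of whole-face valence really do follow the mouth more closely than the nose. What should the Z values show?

The valence Z values should be higher on average for mouths than for noses, giving a positive mouth-minus-nose contrast in your model. Closer tracking means a larger correlation, and Fisher's transformation preserves that order.

I wonder about people who favour the ends of the scale, but you're correlating within each person, and stretching someone's ratings leaves their correlation much the same. Piling up at 0 and 100 could blunt it somewhat, though that applies to both features and can't tell anyone which mouth belongs to a pleasant face. Individual Z values will be noisy, with a standard error of roughly 0.19, so some people may show the reverse. Across 62, expect the mouth to come out ahead.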